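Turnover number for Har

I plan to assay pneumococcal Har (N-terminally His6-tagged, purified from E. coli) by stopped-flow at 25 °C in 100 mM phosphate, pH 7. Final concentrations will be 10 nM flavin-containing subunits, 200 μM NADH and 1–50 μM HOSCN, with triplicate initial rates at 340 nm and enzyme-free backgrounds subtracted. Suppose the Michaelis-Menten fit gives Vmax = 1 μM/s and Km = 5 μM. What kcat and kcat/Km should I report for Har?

The fall in absorbance at 340 nm follows NADH oxidation, with one NADH consumed per HOSCN reduced. Subtracting the enzyme-free rate leaves the catalysed reaction, and dividing Vmax by the concentration of active sites gives the turnover number. Since your 10 nM refers to flavin-containing subunits, it is already the right denominator, with no correction needed for oligomeric state or flavin-free protein.

Your HOSCN range runs from a fifth of Km to ten times Km, reaching about 91% of Vmax, so it constrains both parameters well. NADH is in at least fourfold excess over HOSCN and changes little during the initial-rate measurement.

The turnover number is therefore (1 μM/s)/(0.010 μM) = 100 s⁻¹, and the specificity constant is (100 s⁻¹)/(5 × 10⁻⁶ M) = 2 × 10⁷ M⁻¹ s⁻¹.

Report **kcat = 100 s⁻¹ per active site** and **kcat/Km = 2 × 10⁷ M⁻¹ s⁻¹** for HOSCN, with the fitting errors. As usual for a two-substrate enzyme, give them as apparent values at 200 μM NADH, for His6-tagged Har at pH 7 and 25 °C.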